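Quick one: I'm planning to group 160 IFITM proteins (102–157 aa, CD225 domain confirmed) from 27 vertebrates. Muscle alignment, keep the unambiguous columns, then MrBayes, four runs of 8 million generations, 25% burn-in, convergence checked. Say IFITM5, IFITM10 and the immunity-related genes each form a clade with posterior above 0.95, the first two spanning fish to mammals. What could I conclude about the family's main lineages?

Let's follow the sequences from genome to tree. We first keep proteins with a recognisable CD225 domain, leaving behind unannotated genes and decayed copies. That could hide a lineage or mimic a loss, but it would hardly create the groups we recover.

Next we align and trim, discarding mostly the variable ends and keeping perhaps 60 to 100 columns, as a rough guess. We lose resolution among recent duplicates, and gene conversion between neighbouring immune genes may already have overwritten some of their history. Both mainly blur relationships within that group.

Then MrBayes turns those columns into posteriors. Could its assumptions manufacture the clades? Short, divergent sequences can give overconfident support, and long branches can attract. But the bias would have to gather fish and mammalian sequences into two separate groups matching gene identity, while excluding paralogues from the same species. Inherited, subfamily-specific residues explain that far more easily, so another method would probably recover the same groups. The short branches are the ones likely to move.

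We could therefore conclude that the sampled family falls into three well-supported main lineages: IFITM5, IFITM10 and the immunity-related IFITMs. The first two are ancient orthologous groups, already distinct in the common ancestor of the sampled fish and mammals, which means at least roughly 430 million years ago if those are ray-finned fish. We would need a justified root to say which lineage split first, and this result alone doesn't establish one-to-one orthology among the immune genes.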